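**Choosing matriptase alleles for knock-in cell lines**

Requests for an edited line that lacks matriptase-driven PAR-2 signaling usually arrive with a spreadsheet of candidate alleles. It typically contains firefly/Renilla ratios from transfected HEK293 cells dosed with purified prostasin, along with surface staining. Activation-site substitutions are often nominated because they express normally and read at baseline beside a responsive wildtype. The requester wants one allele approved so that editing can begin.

1. Treat those activation-site negatives as unresolved. Soluble prostasin works for wildtype but can miss functional zymogens, so the finished line might still signal.
2. Retest with coexpressed, full-length, active prostasin. This step matters most, because R614Q signals roughly like wildtype when its partner is expressed in anchored form. Seed 250,000 HEK293 cells per coated well in 24-well plates. After 24 hours, transfect prostasin, matriptase, HAI-1 and PAR-2 plasmids at 100 ng apiece, with 50 ng of serum response element firefly reporter and 20 ng of Renilla.
3. Never vary HAI-1 between alleles, since it restrains constitutive signaling and preferentially inhibits cleaved matriptase.
4. Run every allele, S805A and no matriptase against active prostasin, S238A prostasin and vector. This shows whether both catalytic sites are needed.
5. Refresh the medium at 18 and 48 hours, serum-starve overnight, and read. Divide each ratio by its matching no-matriptase ratio to account for prostasin alone.
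6. Approve a silent allele only if R614Q signals on that plate, because wildtype cannot validate the stimulus for mutants. Other substitutions are less well characterized, so verify the edited line too.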